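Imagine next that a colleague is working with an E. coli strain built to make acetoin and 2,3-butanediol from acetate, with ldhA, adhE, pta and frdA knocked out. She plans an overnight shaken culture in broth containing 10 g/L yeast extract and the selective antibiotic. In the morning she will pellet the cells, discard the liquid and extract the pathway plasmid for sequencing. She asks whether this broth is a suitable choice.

You may feel uneasy on seeing that strain next to that ingredient, so let us recall when the combination causes trouble. It does so when someone measures acetoin and butanediol and credits them to acetate. In aerobic cultures of this strain, that much yeast extract provides almost all of those products. For such an experiment we would move to defined medium with acetate, vitamins and one initial dose of aspartate, and we would subtract a culture lacking acetate.

Now look at what she is collecting. She wants DNA, and the liquid containing any diols goes into the waste. She will calculate no yield on acetate, and the plasmid reads the same whichever nutrient supplied its carbon. What she needs is plenty of healthy cells that have kept the plasmid. Yeast extract gives her good growth, and the antibiotic maintains selection.

So tell her the broth is fine. She should grow the culture overnight, do her ordinary miniprep, check the DNA concentration and send it for sequencing.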